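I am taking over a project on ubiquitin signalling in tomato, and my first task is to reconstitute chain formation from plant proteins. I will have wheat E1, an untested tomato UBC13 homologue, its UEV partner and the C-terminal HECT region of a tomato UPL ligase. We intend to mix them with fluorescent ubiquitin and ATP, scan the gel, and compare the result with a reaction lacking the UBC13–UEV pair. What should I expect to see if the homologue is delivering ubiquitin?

What catches my eye is that a cut-down HECT ligase will share a tube with a UEV, which has no catalytic cysteine. Such a combination can give a smear even though the E2-free control is clear. It is known only from sparse evidence on human HUWE1 with Leishmania proteins, so in tomato it is just a possibility. Still, removing the pair can't tell me whether UBC13 carried anything.

I should first expect a working homologue to form a thioester. I'll give 2.5 µM UBC13 up to ten minutes at room temperature with 300 nM E1, 20 µM ubiquitin and 5 mM ATP. I'll omit both ligase and UEV, as a partner can drain the band. A slower E2 band that collapses with reducing agent means it charges. Failing that, I'll replace the wheat E1.

Above all, I should expect its products to depend on its active-site cysteine. I'll prepare the alanine mutant separately, confirm folding and match its concentration to the wild type. Wild type, mutant and no UBC13 will each be run with and without UEV.

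I'll repeat that layout with a compatible RING ligase at 1 µM, plus 100 nM E1, 2.5 µM E2, 100 µM ubiquitin and 5 mM ATP, for an hour at 30 °C.

I shouldn't count on a smear. Without its partner, human Ubc13 adds just one ubiquitin or none, depending on the ligase, and the partner enables K63 chains. A Leishmania counterpart can instead lose its smear and make more di-ubiquitin with its partner, an isolated, unexplained behaviour that I won't assume here. I'll scan the whole gel for monoubiquitination and free chains, and try a primed substrate or another ligase if it is bare.

Charging plus product that the mutant cannot make will count as delivery. Should the mutant also smear, I'll make no claim and try full-length ligase or new preparations next.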